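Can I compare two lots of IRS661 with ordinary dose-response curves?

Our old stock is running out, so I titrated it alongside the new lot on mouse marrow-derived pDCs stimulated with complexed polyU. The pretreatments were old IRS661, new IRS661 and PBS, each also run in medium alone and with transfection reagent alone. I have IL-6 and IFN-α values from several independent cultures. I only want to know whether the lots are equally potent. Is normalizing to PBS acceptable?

A hasty verdict would wrongly reject your data because IRS661 experiments can have a control problem. That problem arises when the reference wells contain the conventional 15-nucleotide control, which can stimulate mouse pDCs and raise agonist-driven IL-6, exaggerating inhibition. Someone claiming sequence-specific blockade should use an equimolar scramble and validate it on each readout, both with and without agonist.

Your reference wells contain PBS, and the 15-mer appears nowhere on the plate. You are also comparing two lots of the same molecule, so a scramble would not help answer your question. Go ahead and normalize as planned.

Subtract the unstimulated PBS baseline, then calculate 1 − (IRS661 response / PBS response) at each dose. Fit a curve for each lot, cytokine and culture, and take the new-to-old IC50 ratio within each culture. Summarize those ratios on a log scale. If the confidence interval falls within your usual tolerance, the plateaus agree, and the agonist-free wells look alike, you can switch lots at the same working concentration.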